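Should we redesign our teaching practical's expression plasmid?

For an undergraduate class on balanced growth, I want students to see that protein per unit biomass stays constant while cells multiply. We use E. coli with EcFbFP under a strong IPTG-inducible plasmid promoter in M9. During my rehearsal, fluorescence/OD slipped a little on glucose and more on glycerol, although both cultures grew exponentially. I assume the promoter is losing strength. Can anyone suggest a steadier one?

Keep the promoter for now and replace the fluorescent protein. At high expression in minimal medium, EcFbFP can produce just this pattern with no change in transcription, even when growth looks healthy. Breakdown of the protein explains part of it. The cells may also make protein faster than they can supply its flavin, but that has not been established.

Put iLOV into your existing plasmid, and prepare a YFP version as a reference. Rehearse with both in the same strain, shaking well, on each carbon source and at several IPTG concentrations between 0.01 and 10 mM. Read iLOV with 450 nm excitation and 495 nm emission. From every fluorescence/OD value, subtract the ratio for cells expressing no reporter, then plot the logarithm against time during exponential growth.

If both lines are level, your promoter was fine and you have your demonstration. If both descend, investigating the promoter becomes reasonable. If they differ, choose conditions where they match. Do this before printing the handout, because iLOV's advantage is not established across strains.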